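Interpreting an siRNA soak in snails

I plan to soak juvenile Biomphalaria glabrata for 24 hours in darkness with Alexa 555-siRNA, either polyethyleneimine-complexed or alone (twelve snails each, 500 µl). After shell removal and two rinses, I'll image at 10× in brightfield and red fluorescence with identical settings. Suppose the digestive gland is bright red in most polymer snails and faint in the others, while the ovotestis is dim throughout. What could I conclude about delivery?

Let's start with what else could make a digestive gland glow red. It contains pigments and food residues, so some natural fluorescence is plausible. But both groups have the same gland and are imaged with the same settings. For that background to explain our result, the polymer would have to increase it severalfold within a day, or the polymer group would have to have been fed differently. Neither is likely with snails drawn from one stock. The faint glands in the siRNA-only group therefore give us an approximate ceiling on the background. We just can't call that faint signal uptake without an unlabelled snail for comparison.

Next we ask where the dye actually sits. Polyethyleneimine packs RNA into particles that a snail can swallow, and the digestive gland is where fine particles are taken up and digested. Complexes merely stuck to the outside should favour the exposed foot and mantle, so a bright gland beside a dim ovotestis argues for real internal accumulation. At 10×, however, we can't separate tubule lumen, endosomes and cytoplasm, and the dye can keep glowing after its RNA is degraded. Since much polymer-delivered cargo normally stays in endosomes, this is a real limit on claims about function, although it leaves the comparison between groups intact.

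So we can conclude that polyethyleneimine increases delivery of the siRNA's label to the digestive gland at 24 hours, with little detectable accumulation in the ovotestis. That makes the gland the sensible first place to look for silencing, without proving that the ovotestis receives none. Confocal sections would establish entry into cells, and a fall in target transcript against a scrambled siRNA complex would show that active RNA reached the cytoplasm.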